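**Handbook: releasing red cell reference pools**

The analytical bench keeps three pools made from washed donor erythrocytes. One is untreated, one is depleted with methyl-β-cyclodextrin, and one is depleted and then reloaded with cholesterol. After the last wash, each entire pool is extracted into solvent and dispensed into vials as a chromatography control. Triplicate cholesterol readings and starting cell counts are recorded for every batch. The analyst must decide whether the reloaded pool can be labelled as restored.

The usual check is total cholesterol, which can pass reloaded cells that still lack rim domains and filter poorly. Deformability experiments therefore also need live imaging of domain number and position. These pools are used only as extracts, where no membrane organization survives, so content is sufficient.

1. Divide cholesterol by cell count, because washing loses cells.
2. Confirm that the depleted pool reads low, showing that removal worked.
3. Release the reloaded pool if it matches untreated values within your preset tolerance, since both shortfall and overshoot would spoil the control.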